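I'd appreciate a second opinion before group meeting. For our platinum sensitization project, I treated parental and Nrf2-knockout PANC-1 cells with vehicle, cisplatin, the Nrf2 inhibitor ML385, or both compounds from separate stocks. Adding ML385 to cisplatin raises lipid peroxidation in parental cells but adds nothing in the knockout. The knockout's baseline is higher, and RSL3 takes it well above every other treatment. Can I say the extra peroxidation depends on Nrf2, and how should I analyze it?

Yes, that is a reasonable reading. Such a knockout can mislead when the treatment is a reduction-activated prodrug, such as a Pt(IV) conjugate, because Nrf2 loss might slow payload release. You added cisplatin and ML385 as free compounds. Neither requires reductive activation, so there is no release step to investigate.

Go ahead with the usual analysis. Within each independent experiment, subtract the cisplatin signal from the combination signal for each genotype. Compare those increments between genotypes and report the difference with its confidence interval. Plot all four treatments, showing absolute baselines beside fold changes. Your RSL3 result makes an assay ceiling an unlikely explanation for the missing increment.

As routine confirmation, check that ML385 lowers an Nrf2 target such as NQO1 in parental cells. You can then say that the data support Nrf2-dependent enhancement of peroxidation during cisplatin treatment.

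If you later join the agents in a Pt(IV) complex, check uptake and release in both lines then, since evidence on what reduces those compounds is mixed. Your present experiment can be presented as planned.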